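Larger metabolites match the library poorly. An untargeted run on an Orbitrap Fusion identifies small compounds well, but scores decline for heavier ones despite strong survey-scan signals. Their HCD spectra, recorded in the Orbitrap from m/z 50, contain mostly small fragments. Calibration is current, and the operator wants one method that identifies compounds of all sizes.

Raise the first mass to about m/z 85. On the Fusion, fragments beyond roughly five times that setting are detected weakly, so 50, although fine on a Q Exactive, compromises ions above about 250. Using 85 moves the limit to around 425. Collect any essential smaller fragments in a separate scan from 50 for light precursors. Experience varies between laboratories, so confirm the cause before changing collision energy. Run a heavy standard at both starts, altering nothing else, and see whether its large fragments gain absolute intensity.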